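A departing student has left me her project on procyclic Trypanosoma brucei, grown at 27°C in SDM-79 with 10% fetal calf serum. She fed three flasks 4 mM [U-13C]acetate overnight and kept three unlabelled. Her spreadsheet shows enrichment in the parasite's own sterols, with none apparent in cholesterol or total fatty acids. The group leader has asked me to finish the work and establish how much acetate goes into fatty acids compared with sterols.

My first instinct is that the biggest pool should take the most acetate and label best. That is wrong, because serum lipids can fill a pool without any synthesis. Fatty acids outweigh sterols five- to tenfold here, so the same delivery of tracer would raise their enrichment only a fifth to a tenth as much. Against a background of about 1.5%, I could miss it entirely.

I will start by estimating excess enrichment as incorporated tracer carbon over total pool carbon. The figures must be independent, so I will use a pilot radioactive incubation and lipids quantified against internal standards. If the estimate is close to the spread among her unlabelled flasks, I will rely on 14C, which has negligible natural background.

Each incubation needs about 10^8 cells in 5 ml, with 4 mM acetate and 10 µCi of [1-14C]acetate, for 16 hours. Glucose, threonine and leucine must stay constant because competing carbon sources can alter the split. I will extract the lipids, transesterify them for an hour at 80°C in methanol and sulfuric acid (40:1), and count the methyl ester and sterol bands after thin-layer chromatography.

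Incorporation is band dpm divided by dpm per nmol of total acetate in the medium, nominally 1,110 for this recipe. I will express it per hour per 10^8 cells. It represents retained label and excludes other precursors and carbon lost on the way. Similar values for both classes would not surprise me.

Parallel 13C flasks will show which sterols are made. I will plot them individually, expecting labelled endogenous species and unlabelled cholesterol. Her fatty acid result will be reported as below detection, with only an upper bound calculated from the detection limit and pool size for comparison with my counts.

This expectation rests on one strain in rich medium, and dilution may not explain everything. Delipidated serum would be a useful check.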